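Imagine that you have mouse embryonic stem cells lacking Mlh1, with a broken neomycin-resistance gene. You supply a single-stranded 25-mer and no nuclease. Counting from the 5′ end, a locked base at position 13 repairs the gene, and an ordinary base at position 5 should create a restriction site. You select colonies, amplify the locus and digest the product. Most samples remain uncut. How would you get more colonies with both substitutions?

Think about where the oligo breaks. After it anneals, an endonuclease apparently removes the first six to eight nucleotides, taking your restriction site with them. Capping the end cannot stop an internal cut. Instead, put three consecutive phosphorothioates immediately 3′ of the outer change, at linkages 5–6, 6–7 and 7–8. Retention can rise from roughly a tenth to most colonies. Slide that block three bases inward and expect only about half, probably because cuts can still fall ahead of it. These expectations rest on one locus, so check yours against an unprotected oligo.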